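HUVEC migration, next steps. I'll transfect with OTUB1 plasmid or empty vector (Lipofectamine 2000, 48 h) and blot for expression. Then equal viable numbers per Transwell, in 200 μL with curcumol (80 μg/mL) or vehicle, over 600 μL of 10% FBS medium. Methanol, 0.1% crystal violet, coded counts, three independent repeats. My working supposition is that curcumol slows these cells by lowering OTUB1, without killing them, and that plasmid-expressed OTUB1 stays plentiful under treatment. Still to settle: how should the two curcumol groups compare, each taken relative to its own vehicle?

The OTUB1 group should retain a clearly larger fraction of its vehicle migration than the empty-vector group. If loss of OTUB1 explains the whole drug effect and most cells are transfected, its curcumol/vehicle ratio should approach 1, while the empty-vector ratio falls well below that.

Curcumol will lower endogenous OTUB1 in both groups, but cells expressing the plasmid keep enough to migrate. HUVECs often transfect incompletely, and untransfected cells remain sensitive, so partial rescue is the realistic expectation even with a strong band on the blot.

Lipofectamine and plasmid DNA can themselves slow HUVECs, but to mimic rescue they would have to change curcumol sensitivity in only one group. All four conditions receive the same reagent and backbone, equal viable numbers are loaded, and dividing by each group's own vehicle removes baseline differences in motility. The comparison therefore holds.

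I'll calculate both ratios within each repeat and compare them as pairs across the three repeats, expecting the OTUB1 ratio to be consistently higher.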